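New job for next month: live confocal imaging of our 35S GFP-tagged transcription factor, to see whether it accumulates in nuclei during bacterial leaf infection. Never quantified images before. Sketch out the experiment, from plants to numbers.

I'd measure the nuclear to cytoplasmic GFP ratio in infected and mock leaves, since this largely cancels differences in expression. Assuming Arabidopsis and Pseudomonas syringae:

- Sow now for four to five week old plants, ideally two independent, moderately expressing lines. Include untransformed plants for autofluorescence and free GFP as a control.
- Infiltrate bacteria at OD600 0.01 in 10 mM MgCl2, with buffer as mock. Pilot 3, 6, 12 and 24 hours, before tissue collapses.
- Mount fresh discs in water and image the lower epidermis promptly, away from the syringe mark. A red nuclear marker is best for finding nuclei, though DAPI will do.
- Use a 40x water objective, 488 nm excitation, 500 to 540 nm detection, one Airy unit and 1 µm z-steps. Avoid saturation in your brightest sample, then fix the settings.
- In Fiji, outline each nucleus at its central plane and a patch of adjacent cytoplasm, avoiding the vacuole. Subtract background from both mean intensities, then divide.

Measure about 20 cells from each of six plants per treatment, with filenames blinded, in three independent experiments. Analyse plant averages, with experiment as a block, because cells aren't independent replicates.

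Run an anti-GFP blot too, since cleaved GFP enters nuclei by itself. Use infected and mock leaves from each imaging time to check total fusion levels, because 35S output may fall, hold or rise during infection, and results differ between labs. If cytoplasmic signal is too faint, report nuclear intensity alongside that blot, as brightness alone can't show relocation. Normalise to the marker only if it holds steady, especially if it also uses 35S.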